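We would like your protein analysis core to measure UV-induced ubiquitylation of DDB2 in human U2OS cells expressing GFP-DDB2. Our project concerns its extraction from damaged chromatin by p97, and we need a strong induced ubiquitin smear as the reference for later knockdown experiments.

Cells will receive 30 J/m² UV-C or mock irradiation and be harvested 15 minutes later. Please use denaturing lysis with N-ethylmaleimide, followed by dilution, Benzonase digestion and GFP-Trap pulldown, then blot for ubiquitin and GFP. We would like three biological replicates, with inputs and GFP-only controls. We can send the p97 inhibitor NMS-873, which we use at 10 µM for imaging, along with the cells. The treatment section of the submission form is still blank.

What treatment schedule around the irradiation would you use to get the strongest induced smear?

A dose of 30 J/m² should leave something like a million lesions per nucleus, enough to engage much of the GFP-DDB2. Binding takes seconds and ubiquitylation follows within minutes, so I see no problem with the dose or the 15 minute harvest. Denaturing lysis with N-ethylmaleimide should preserve the chains. The main loss will come before lysis, as p97 extracts modified DDB2 for degradation or deubiquitylation, which argues for using NMS-873.

However, the inhibitor also traps ubiquitin on other p97 substrates. A cell holds perhaps ten to twenty million free ubiquitin molecules. Putting ten on each of a few hundred thousand DDB2 molecules takes a few million, which a fresh cell can afford. But ordinary turnover plausibly cycles around a million ubiquitins a minute. If even a tenth of that became trapped, one or two hours of pretreatment would consume much of the free pool, whereas half an hour would take a modest share. Ubiquitin released from histones would cushion the loss, so these figures are loose, but a long preincubation risks shortening the very chains you want. Results differ between labs on whether pretreatment actually suppresses induced ubiquitylation. It would also let modified DDB2 accumulate in the mock sample, reducing the apparent induction.

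Little should be gained in exchange, because I expect 10 µM NMS-873 to act within minutes, and the block only has to be in place when the first chains form. Adding it only after UV could miss that early window. Adding MG132 would strain the ubiquitin supply further while protecting against a step that lies mostly downstream of your block.

I would therefore add 10 µM NMS-873 15 minutes before irradiation, remove and save the medium, rinse with PBS and irradiate promptly. Then I would return the same warm, drug-containing medium and lyse 15 minutes later, handling the mock dishes identically. My one precaution is to include a DMSO pair, with and without UV, in the first replicate, comparing ubiquitin signal per recovered GFP-DDB2 to confirm that the drug helps. I am fairly confident in a short exposure, though less sure of the exact best minute.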